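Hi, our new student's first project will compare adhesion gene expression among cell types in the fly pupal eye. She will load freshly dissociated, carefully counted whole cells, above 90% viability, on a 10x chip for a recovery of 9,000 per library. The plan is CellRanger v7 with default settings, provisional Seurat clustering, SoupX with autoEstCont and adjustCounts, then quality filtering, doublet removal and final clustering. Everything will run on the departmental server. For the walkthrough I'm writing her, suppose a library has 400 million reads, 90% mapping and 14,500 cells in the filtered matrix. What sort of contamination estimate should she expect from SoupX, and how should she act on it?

For fresh, highly viable whole cells, I would ordinarily expect SoupX to estimate a few percent contamination, perhaps up to ten. Before putting that in a walkthrough, I need to see whether this example is an ordinary library. Mapping at 90% is healthy, and 400 million reads over 14,500 cells is about 28,000 each, so neither alignment nor depth worries me.

But she loaded for 9,000 cells and got 14,500, about 60% more. Careful counting makes a loading error that large unlikely, and doublets cannot explain it, since they put two cells under one barcode. CellRanger v7 estimates the expected cell number itself by default, and can admit droplets containing debris or abundant ambient RNA. Dissociated retina could readily supply both, and viability says little about cells that have already broken apart. I therefore suspect that many of the extra 5,500 barcodes are not intact cells.

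That matters because SoupX trusts the cell calls. It learns the soup profile from very low-count droplets, then estimates contamination from marker genes appearing in clusters that should not express them. Miscalled droplets can form soup-like clusters or blur real ones, weakening the markers and distorting the estimate. It could come out high, or look reassuringly low while nearly pure soup remains labeled as cells. Later quality filtering might remove those barcodes, but by then adjustCounts has already altered the real cells. Residual soup or overcorrection could then look like differences in adhesion gene expression, especially between cell types with different RNA content.

So I would give her no expected value for this library, because the risk of overcalled cells makes the estimate unsafe to act on. The walkthrough should have her stop at the excess and inspect the barcode rank plot alongside the counts and markers of the provisional clusters. If the surplus is a low-count population with no identity of its own, she should redo cell calling with force-cells set from that evidence, recluster, and only then run SoupX.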